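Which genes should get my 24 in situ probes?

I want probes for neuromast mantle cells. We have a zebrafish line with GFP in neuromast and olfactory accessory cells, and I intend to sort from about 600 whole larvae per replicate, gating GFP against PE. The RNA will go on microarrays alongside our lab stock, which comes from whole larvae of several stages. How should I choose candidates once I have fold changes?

Most people would take the 24 largest fold changes, and they could end up with a set of pancreas probes. In this comparison digestive enzymes can head the list even when the gate and the sorted cells look clean. Real markers can sit around ranks 100 to 150, with established ones lower still. Pancreatic cells might glow enough to be collected, or young larvae might dilute the pancreatic RNA in your stock and exaggerate ordinary carry-over.

Before the arrays, put transgenic larvae and GFP-negative siblings through one gate. Run qPCR for elastase 2 and a known mantle-cell marker on both collections, on same-age whole larvae and on your stock. If elastase is enriched only against the stock, use the same-age RNA. If it stays enriched, try a tighter gate when the siblings yield events, or removing the viscera when they yield none. Check that elastase drops while the marker holds.

I would go back to picking from the top if elastase showed no enrichment and tissue annotation revealed no block from an unrelated organ. Failing that, skip the pancreatic genes, spread your probes over at least the first 150 ranks, and keep those that stain mantle cells in whole larvae.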